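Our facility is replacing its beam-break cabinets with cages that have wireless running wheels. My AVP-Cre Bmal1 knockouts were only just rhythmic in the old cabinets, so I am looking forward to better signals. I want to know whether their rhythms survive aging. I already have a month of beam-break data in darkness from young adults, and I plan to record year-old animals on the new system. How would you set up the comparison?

Record both ages on the same equipment. Even young knockouts of this kind, though weakly rhythmic in ordinary cages, mostly lose wheel rhythms some 10–20 days into darkness, so your upgrade could pass for an aging effect. Keep some cabinets for the older mice, or add young mice on wheels. Collect four weeks, then compare the proportions rhythmic using separate chi-square periodograms for each animal's opening and closing ten days. Testing the entire month can conceal late failure. Not every lab sees this pattern, so try young littermates on both systems first.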